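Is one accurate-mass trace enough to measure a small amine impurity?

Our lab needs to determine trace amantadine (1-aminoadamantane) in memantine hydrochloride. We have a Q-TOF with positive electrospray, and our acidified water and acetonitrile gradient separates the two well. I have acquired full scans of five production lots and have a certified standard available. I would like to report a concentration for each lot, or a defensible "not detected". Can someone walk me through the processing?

The standard approach is to extract a narrow window around the calculated [M+H]⁺. Its weakness is that it misses any signal that oxidation has moved to another mass. That matters for amines such as N-aminoindolines. Indapamide impurity C, for instance, can appear mainly as [M+H−2H]⁺ at 147.0917, with little at 149.1073, and then needs retention time to distinguish it from its aminoindole degradant.

Your compound is 1-aminoadamantane, so that weakness does not apply. Its amino group sits on a bridgehead carbon that carries no hydrogen, in a saturated cage, and it has no easy way to lose two hydrogens. Use the protonated molecule in the normal way.

1. Extract m/z 152.1434. A window of ±0.003 Da is a sensible beginning, which you can adapt to the mass error of your instrument.

2. Inject a fresh dilution of the certified standard at low collision energy to establish retention time and response. Keep the source conditions gentle, since this ion can fragment by losing ammonia.

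3. Run a blank after the highest standard and after a concentrated sample to check for carryover.

4. Spike memantine solution at several levels around your reporting limit. If the response differs from that in solvent, use matrix-matched calibration or standard addition.

5. Establish detection and quantitation limits from replicate low spikes, and place check standards through the sequence to reveal drift. Reinject the lots in that same sequence so that the calibration applies to them.

6. Accept a sample peak when its accurate mass and retention time agree with the standard, and calculate the concentration from its area.

If a lot shows no peak and the low spike is recovered properly, report it as not detected and state the limit. You do not need an additional trace for a dehydrogenated ion.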